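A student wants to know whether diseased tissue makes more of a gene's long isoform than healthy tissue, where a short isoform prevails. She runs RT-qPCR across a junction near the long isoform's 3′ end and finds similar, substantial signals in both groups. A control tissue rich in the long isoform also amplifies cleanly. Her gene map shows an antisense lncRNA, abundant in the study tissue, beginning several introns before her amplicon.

**1. What could a quick conclusion of "present and unchanged" get wrong?**

It could credit the long isoform with another RNA's signal and miss a real increase. The antisense promoter may also produce a sense transcript that splices an unannotated first exon onto the host's later exons, giving an identical amplicon.

**2. How should she redesign the assay?**

Above all, her forward primer must precede that promoter in the host's direction. She should map the promoter and the short isoform's last exon, and inspect stranded RNA-seq for a sense restart. She should then amplify across an upstream splice junction missing from the short isoform, or between host exons bracketing the promoter. Requiring splicing excludes overlapping antisense RNA.

**3. How can she test this explanation?**

For both assays, she calculates Q = E^(control tissue Cq − sample Cq), where E is amplification per cycle. A large distal excess suggests an internal start, which 5′ RACE can verify. Verification matters because the evidence comes from mouse cardiac Trdn. Long reads or protein size can then distinguish long from intermediate isoforms.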